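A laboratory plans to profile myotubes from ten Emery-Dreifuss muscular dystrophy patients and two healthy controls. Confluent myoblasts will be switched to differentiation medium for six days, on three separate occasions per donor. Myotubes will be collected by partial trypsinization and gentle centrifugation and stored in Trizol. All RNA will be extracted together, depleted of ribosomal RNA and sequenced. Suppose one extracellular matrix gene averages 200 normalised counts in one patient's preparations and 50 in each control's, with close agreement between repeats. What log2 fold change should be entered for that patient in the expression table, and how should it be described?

Enter a log2 fold change of +2 for this patient relative to the controls. Describe it as fourfold higher expression of the gene in this patient's day-six myotube preparations than in those of the two healthy donors, consistent across three separate differentiations.

Both controls average 50 normalised counts, so the reference is 50. The ratio is 200 divided by 50, which is 4, and log2 of 4 is 2. The sign is positive because the patient is the numerator, and the table should state that convention. The counts are already normalised, so no further adjustment for sequencing depth is needed. They are also high enough that adding a pseudocount of one would barely matter, giving about 1.98.

One might wonder whether this patient's cultures fused less well, or whether partial trypsinization carried over more unfused cells or fibroblasts, which can express matrix genes strongly. Close agreement between repeats argues against a single poor harvest, although a stable feature of the donor's culture would recur each time. This would matter for a claim that the disease raises transcription within myotubes, or that the patient belongs to a distinct disease subgroup. It does not change the table entry, which records how abundant the transcript is in the harvested material relative to controls. That difference is fourfold whether it arises from regulation, maturity or cell composition, and the wording above holds in each case.

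The three preparations show that the measurement is repeatable for this donor. They represent one patient compared with two controls, so the value belongs in that patient's own column, with the other nine calculated separately against the same reference. A suitable entry would read: "log2 fold change +2.0; fourfold higher than the control mean (200 versus 50 normalised counts; three preparations per donor)."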